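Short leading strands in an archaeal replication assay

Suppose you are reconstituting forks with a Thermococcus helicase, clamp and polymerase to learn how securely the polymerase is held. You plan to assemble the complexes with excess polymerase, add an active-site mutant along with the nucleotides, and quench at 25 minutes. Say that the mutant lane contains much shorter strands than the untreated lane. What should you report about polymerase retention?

Possible causes: The mutant may remove working polymerase, or it may occupy primer ends that the polymerase has already left. Both shorten a late product, since spare active enzyme can go on extending DNA in the untreated tube. Some replisomes admit an inactive polymerase only after the resident dissociates, so test for this before reporting weak retention. A binding lifetime measured without helicase will not decide the matter, as residence at a fork can be far longer.

Procedure:

1. Add the mutant before assembly in a control reaction. It should inhibit synthesis. If it fails to, verify the protein before continuing.

2. Prepare pre-assembled forks with no addition, with a range of mutant concentrations, and with the same range of active polymerase. Add each competitor as synthesis begins.

3. Replace the single quench with a series, spaced closely while strands are still growing. This change matters most, because the two causes differ in when the shortening appears.

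4. Assemble another set on immobilized DNA, wash out unbound polymerase, and start without competitor. These forks show how long and how far the resident enzyme works by itself.

5. Plot strand length against time. An unchanged initial rise ending in a plateau that ignores dose suggests replacement after dissociation. An immediate deficit that grows with dose calls for repeating the challenge on washed forks.

6. If added polymerase lengthens the products, measure unwinding with only the helicase, in the presence and absence of mutant. If you also collect single-molecule traces, tabulate uninterrupted runs apart from total length across pauses, since the two may respond differently.

What to report: Describe the polymerase as displaced if the mutant halts washed forks ahead of their competitor-free stopping time. If they keep pace until that time, report that you detected no displacement over the concentrations tested.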